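Fucosidase digestion is meant to reveal which sugar chains carry fucose: add the enzyme to a digest and see which chromatographic peaks go. I've been reading that the kidney preparation can also remove peaks with no fucose, probably through a trace of a second enzyme. What I take from this is that a minor, highly active component can produce an effect that gets booked to the major one.

Now for next week's job.

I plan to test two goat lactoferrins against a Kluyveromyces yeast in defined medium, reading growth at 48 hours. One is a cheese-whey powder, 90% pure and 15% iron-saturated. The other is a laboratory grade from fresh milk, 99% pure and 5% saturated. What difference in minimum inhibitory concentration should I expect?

Multiplying purity by empty sites slightly favours the laboratory grade. But these materials have different processing histories, and that sum assumes that only the named component acts. Intact lactoferrin would be my fucosidase, and any fragments from processing would be my second enzyme.

Among the few bovine products for which there's evidence, pure, intact protein can stay about 16-fold weaker than fragment-rich powder, even with less iron aboard. Fragments are the probable reason. For goat protein I can only suspect that the whey powder will win, but a narrow dilution series could miss one endpoint entirely.

Dialysis or added iron alone won't settle why, since bovine powder keeps its activity through the first and loses it with the second. I'll look for fragments by SDS-PAGE at 2 and 100 μg per lane. Then I'll make untreated, depleted and iron-loaded portions of both, remeasure protein and iron, and test all six up to 1,024 μg/ml. If source matters, a gap of more than twofold should remain between the depleted portions.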